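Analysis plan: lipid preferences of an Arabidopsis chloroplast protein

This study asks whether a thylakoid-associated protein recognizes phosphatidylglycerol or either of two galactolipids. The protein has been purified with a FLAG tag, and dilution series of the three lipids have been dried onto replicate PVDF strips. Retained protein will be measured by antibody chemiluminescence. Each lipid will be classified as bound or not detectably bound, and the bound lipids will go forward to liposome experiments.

Classification will rest on strips that meet blocker and test protein simultaneously, since prior blocking can turn true interactions into apparent negatives. Each dry strip will go directly into freshly prepared PBS containing 0.1% Tween 20, 3% BSA and 2 µg/mL protein, and will rock overnight at 4°C before washing and detection. Because support for this order comes from few lipid–protein pairs, pre-blocked replicates will receive the same protein incubation and share the same exposure. A lipid that is blank only after pre-blocking will remain a candidate for liposome testing.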